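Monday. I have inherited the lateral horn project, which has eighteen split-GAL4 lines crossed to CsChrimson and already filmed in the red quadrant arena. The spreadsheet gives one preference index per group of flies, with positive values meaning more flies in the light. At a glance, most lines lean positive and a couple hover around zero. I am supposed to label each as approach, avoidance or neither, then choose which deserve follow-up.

Why would so many different cell types all be attractive? They share a type of driver, and empty split-GAL4 flies with the effector can head for red light anyway. If that baseline were, say, +0.25, my lines at zero would have effects of −0.25. I could be about to discard the best avoidance candidates.

I can't borrow a number, since support for this offset is narrow and its size may vary. Nor can I use our ordinary empty GAL4, which may be indifferent to red when the split version is not.

So I'll cross flies with both enhancerless hemidrivers, at our insertion sites, to the same CsChrimson stock. I'll rerun the lines with those controls mixed into every session, keeping food, retinal and LED power equal, and plot the baseline by day.

For each line I need ΔPI, its mean minus the control mean, with a Welch test on group values and a Holm correction for eighteen comparisons. I'll fix ±0.1 now as my margin and write "neither" only if the whole confidence interval fits inside. The labels will have to wait.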